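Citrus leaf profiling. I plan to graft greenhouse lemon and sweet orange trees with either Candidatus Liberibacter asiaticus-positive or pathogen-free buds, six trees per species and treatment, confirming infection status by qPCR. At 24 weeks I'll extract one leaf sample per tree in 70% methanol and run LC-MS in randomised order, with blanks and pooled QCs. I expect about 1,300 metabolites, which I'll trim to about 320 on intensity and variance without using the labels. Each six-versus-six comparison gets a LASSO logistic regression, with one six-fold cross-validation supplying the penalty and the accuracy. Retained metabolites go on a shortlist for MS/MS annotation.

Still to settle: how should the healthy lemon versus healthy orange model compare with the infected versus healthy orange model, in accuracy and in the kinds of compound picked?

The same cross-validation chooses the penalty and scores the model, so both accuracies will be optimistic, and each tree is worth about eight percentage points. That would matter for validating a diagnostic or ranking two weak signals. Here the output is a shortlist, and the species differ far more than replicate trees do, so their separation needs no help from tuning.

Healthy lemon versus healthy orange should score at or near 12 of 12. Its picks should be constitutive specialised metabolites, some nearly exclusive to one species: flavanone and flavone glycosides, polymethoxyflavones, coumarins and furanocoumarins.

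Infected versus healthy orange should also separate well by 24 weeks, since sweet orange is susceptible, though uneven colonisation may cost a tree or two. Its picks should reflect quantitative changes from phloem blockage and defence, such as sugars, amino acids, hydroxycinnamate conjugates and some flavonoids.

Working expectation: the species model matches or slightly beats the infection model, and the two send largely different compounds to MS/MS.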